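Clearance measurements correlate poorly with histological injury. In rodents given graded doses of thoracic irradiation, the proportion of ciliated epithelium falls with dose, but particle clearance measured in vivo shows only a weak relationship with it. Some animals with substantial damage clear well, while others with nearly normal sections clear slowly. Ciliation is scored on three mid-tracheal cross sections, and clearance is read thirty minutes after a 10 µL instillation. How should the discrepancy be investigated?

Start by measuring transport and ciliation in the same tissue, because the two assays probably sample different airways. A 10 µL bolus can spread well beyond the trachea, especially in mice, so clearance partly reflects where it lands. Image initial deposition, reduce the volume to 1 µL or less, and record continuously. Repeat some animals to establish reproducibility.

Breathing may also clear tracer from poorly ciliated airways, so standardize anesthetic and posture and record breathing rate. This isn't settled, so check by depositing tracer immediately after euthanasia, at 37°C. If damaged animals now stall while controls still clear, airflow was probably compensating.

Three sections also miss patchiness: continuous ciliated tracks can bypass extensive damage, while one bare ring blocks ciliary transport. Map bead movement and beat frequency in freshly opened, warm, humidified tracheas, then stain them whole for acetylated tubulin.

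Stalls at bare patches implicate sampling. Slow transport over intact cilia suggests abnormal beating or mucus, and recovery after rinsing favors mucus. Normal transport ex vivo despite slow clearance points to deposition or anesthesia.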